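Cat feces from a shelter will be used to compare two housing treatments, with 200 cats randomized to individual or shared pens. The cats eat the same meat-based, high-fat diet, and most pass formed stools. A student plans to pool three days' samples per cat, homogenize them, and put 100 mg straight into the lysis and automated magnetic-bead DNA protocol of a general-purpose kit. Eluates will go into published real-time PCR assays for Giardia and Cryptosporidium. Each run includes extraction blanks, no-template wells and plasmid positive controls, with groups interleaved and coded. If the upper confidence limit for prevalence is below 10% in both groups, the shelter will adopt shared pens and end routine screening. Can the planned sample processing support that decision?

Let's see what the decision rests on. With 100 cats per group, up to about four positives keeps the upper limit below 10%, and shared pens make that tighter because penmates aren't independent. So the shelter will be acting on negatives, and we need to know whether an infected cat could easily test negative.

Shedding is intermittent, but pooling three days and homogenizing addresses that reasonably. Blanks cover contamination, and coding and interleaving protect the comparison. None of those would reveal a loss that affects both groups equally, though.

Now, a general-purpose kit expects cells whose membranes give way to detergent, chaotrope and protease. Is that what we're giving it? Giardia trophozoites would open easily, but they turn up mainly in diarrhea. These cats mostly pass formed stools, so the Giardia will be largely in cysts, and Cryptosporidium will be in even tougher oocysts. Homogenizing mixes them without reliably cracking them, and the magnetic beads only capture DNA that has already been released. I'd expect much of the target to be discarded still inside its walls, especially damaging for light shedders.

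Fat and fecal inhibitors could further reduce recovery or amplification. Would the controls notice either problem? The plasmid is naked DNA that never meets the stool, so it would amplify perfectly anyway. And the loss could change the decision: if true prevalence were 15% and the method caught one infected cat in five, we'd see about three positives and could pass the threshold.

The assays also have to recognize what cats carry, chiefly Cryptosporidium felis and Giardia assemblage F. Some assays designed for human infections won't, and we haven't been told which these are.

So the processing as planned can't support ending screening. I'd add bead beating in a stool lysis buffer, with inhibitor removal, ahead of the automated purification, and take two precautions before running the study samples. First, spike low, known numbers of intact cysts and oocysts into negative stool from several of these cats and carry them through the whole procedure, so that detection is measured and can be allowed for in the prevalence limit. Second, confirm that the primers and probes match the feline types.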